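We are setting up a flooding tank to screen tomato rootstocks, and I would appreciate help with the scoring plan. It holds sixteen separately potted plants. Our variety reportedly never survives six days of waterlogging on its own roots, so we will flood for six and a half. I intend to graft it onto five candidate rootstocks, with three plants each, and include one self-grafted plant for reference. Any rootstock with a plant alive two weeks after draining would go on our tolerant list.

That list could easily include rootstocks that offer no advantage. If ordinary plants survive your tank 30% of the time, each useless candidate has about a two-in-three chance of qualifying, while your single reference plant will still usually die. The reported limit may rest on very few plants, and another half day does not confirm it.

1. Find the number of comparable plants, n, behind the report. If all died, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n). It takes about thirty deaths to bring that down to 10%, and your tank adds uncertainty.
2. Meanwhile, expect some reference plants to recover. Test one rootstock per run, with eight grafts and eight self-grafted controls in randomized positions. This is the most important change.
3. Compare survival within the run by Fisher's exact test. Eight per group reveals only very large benefits, so report an unclear result as unresolved, with its counts.
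4. Score root decay in both groups on a scale fixed beforehand, since green shoots can hide damage.

Reduce the controls only after many have consistently died in recent runs in this tank.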